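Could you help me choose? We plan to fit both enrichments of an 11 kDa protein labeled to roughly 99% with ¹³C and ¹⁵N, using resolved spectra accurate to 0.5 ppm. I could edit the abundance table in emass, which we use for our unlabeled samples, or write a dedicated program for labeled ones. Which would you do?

You would be taking an everyday tool far from its everyday inputs, which can cause trouble when it has internal settings tuned to the usual case. That is probably why MATLAB's isotopicdist, with only its abundances changed, can misplace heavily labeled protein peaks by over 15 ppm. Its Fourier window and mass reference are meant for natural abundance.

But emass has no Fourier window. It combines the atomic distributions directly and calculates each centroid from the probabilities you supply, so a new program would only repeat its arithmetic. Edit the table and go ahead. Search both enrichments, refine to steps of 0.1 percentage point, and match peaks within 1 ppm.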